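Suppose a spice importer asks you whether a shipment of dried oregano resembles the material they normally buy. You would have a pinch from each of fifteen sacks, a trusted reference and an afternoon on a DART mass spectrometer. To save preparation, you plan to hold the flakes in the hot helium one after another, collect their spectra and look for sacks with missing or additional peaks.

What catches an experienced operator's eye is that those flakes are dry, brittle and uncovered. Dried wormwood leaf exposed that way at 350 °C is damaged by the heat and sheds particles into the interface, and you should expect the same of oregano. You risk stopping to clean, and you risk finding an extra peak in sack nine that really belongs to sack eight.

So we put the leaf inside paper. Take a 7 cm disc of 80 g/m² filter paper and fold it in half, then in half again. Place 10 mg of oregano right down in the tip of the cone and clamp it shut. Mount it with that tip on the gas axis. The closure and the position are the things to remember, and a printed holder with a height stop makes the position easy to repeat.

For a working setup, leave 3 cm between source and inlet, select positive mode and run helium at 3 L/min. Use 350 °C, a grid voltage of 50 V and a 30-second exposure. Going beyond 400 °C or one minute may damage both paper and leaf.

Enclosed like this, leaf leaves no visible contamination and shows no visible heat damage, probably because the paper catches fragments and spreads the heat. The background falls, and the paper contributes no dominant ions. You do pay for it, since most leaf ions lose signal-to-noise, some by about two-thirds, although they remain detectable. If an expected marker is absent, look for it with a more sensitive method before faulting the sack.

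Run an empty cone before and after each sample, then examine the leaf and the interface. If you see carryover, residue or scorching, clean up and try less leaf or cooler gas first. If everything is clean, compare that spectrum with the reference and load the next sack.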